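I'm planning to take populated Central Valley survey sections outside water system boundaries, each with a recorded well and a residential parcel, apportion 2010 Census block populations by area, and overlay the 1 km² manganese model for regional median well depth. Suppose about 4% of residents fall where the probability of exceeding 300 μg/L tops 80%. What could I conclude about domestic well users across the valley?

Let's follow a manganese ion from the aquifer to a glass. In oxygen-poor groundwater it sits as dissolved Mn(II), which is essentially what the model describes. Whether it enters a particular well depends on the screen depth, because redox conditions can change over tens of metres. Using the regional median will therefore misclassify some households, as will spreading people evenly across large rural blocks. That matters for individual addresses, but should matter less valley-wide unless the errors run consistently one way.

Now we pump our ion up. Within minutes it may meet oxygen, and then it waits for hours in a pressure tank and pipes. Does it precipitate before anyone drinks it? Mostly it does not, because uncatalysed oxidation near neutral pH is far slower than that wait. Oxide coatings and biofilms catch some, but ordinary plumbing is unlikely to remove most of it. A softener or oxidising filter can remove it within minutes, however, and water at 300 μg/L stains and tastes bad enough that some households will treat it or buy bottled water. Our map sees none of those choices.

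We also need to count the ions arriving outside our highlighted cells. Taking the probabilities as calibrated, our 4% of residents contribute roughly 3 to 4% of the population with wells above the threshold. If everyone else averaged just a 5% probability, purely as an illustration, they would add nearly five more percentage points.

So we can conclude that about 4% of the mapped domestic well population, as of 2010, lives where untreated groundwater at typical well depth is very likely to exceed 300 μg/L. Those are sensible places to prioritise testing, although households in sections without recorded wells are missing. To estimate how many people have affected wells, we should sum population times probability across all cells. To estimate how many drink that water, we need tap samples and information on household treatment.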